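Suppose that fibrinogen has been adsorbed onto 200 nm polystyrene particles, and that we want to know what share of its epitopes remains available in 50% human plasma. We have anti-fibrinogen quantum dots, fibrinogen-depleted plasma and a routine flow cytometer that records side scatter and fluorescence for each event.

The customary procedure is to wash, stain in buffer and dilute to single events. However, washing removes the loose proteins thought to cover epitopes, and dilution leaves too little scatter to detect.

An illuminated volume V at particle concentration C contains N = CV particles. Thus 10¹¹/mL in 2 pL gives 200, whose scatter adds together. If each carries E epitopes, a fraction a is accessible, and each bound dot yields brightness q, the background-subtracted signal is

F = N·E·a·q·cʰ/(Kʰ + cʰ),

where c is probe concentration, K its half-saturating value and h the Hill slope. Titrating unwashed samples in depleted plasma and buffer, with N and instrument settings fixed, therefore gives a plateau ratio equal to the ratio of E·a·q. Anticipate roughly 0.05–0.2, although few proteins have been examined and yours may differ.

To isolate a, check the other factors. E is unchanged if plasma-treated particles, once washed, stain fully in buffer. Likewise, q is unchanged if stained, washed particles keep their brightness in plasma. Both then cancel. Provided an assay finds no competing free fibrinogen, the plateau ratio estimates average accessibility in plasma relative to buffer.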